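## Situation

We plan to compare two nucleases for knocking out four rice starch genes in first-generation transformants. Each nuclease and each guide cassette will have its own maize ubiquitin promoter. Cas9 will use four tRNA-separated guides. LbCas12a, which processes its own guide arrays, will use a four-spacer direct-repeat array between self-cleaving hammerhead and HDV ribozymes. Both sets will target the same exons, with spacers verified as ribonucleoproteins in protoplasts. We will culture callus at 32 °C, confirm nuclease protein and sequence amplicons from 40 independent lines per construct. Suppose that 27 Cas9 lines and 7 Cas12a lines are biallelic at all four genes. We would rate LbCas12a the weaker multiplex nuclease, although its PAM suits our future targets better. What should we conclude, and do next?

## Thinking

A gap of 27 versus 7 in 40 is too large to blame on sampling, but requiring four successes magnifies it. If genes were edited independently, your 68% and 18% would correspond to about 91% and 65% per gene. You would also get 18% if three Cas12a guides matched Cas9 and the fourth managed only 24%. Those explanations lead to different decisions.

Cold sensitivity is an unlikely cause at 32 °C. Absent nuclease is excluded by your protein check, and inactive spacers by the protoplast tests. Targeting the same exons also makes a large chromatin difference unlikely. However, ribonucleoproteins arrive with finished guides already loaded, so none of this tests guide supply in callus.

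Identical promoters should give similar transcription, but the transcripts then have different fates. Abundant host enzymes release the Cas9 guides from their tRNAs. In the other construct, the ribozymes remove the cap and tail, probably within minutes, leaving an unprotected array of under 200 bases that must wait for Cas12a itself. Capture then competes with decay, and neighbouring spacers can misfold a repeat so that it is recognized slowly. Such arrays can work very well, so this is a risk for your particular cassette, but it could limit editing despite plentiful protein.

Your existing amplicons will help at no cost. One or two lagging genes would suggest a spacer or array context problem, whereas lines failing at all four together would suggest a shared shortage of active complex. Neither pattern alone would convict the enzyme.

I would conclude confidently that this Cas12a construct is worse, and leave the nucleases unranked. Since its PAM suits your future work, rebuild the cassette with the same four spacers, each guide between its own hammerhead and HDV ribozymes, so that release no longer depends on Cas12a. Keep the promoters and temperature, and transform it alongside the original array. I think improvement is more likely than not, and if it approaches the Cas9 rate, adopt LbCas12a.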